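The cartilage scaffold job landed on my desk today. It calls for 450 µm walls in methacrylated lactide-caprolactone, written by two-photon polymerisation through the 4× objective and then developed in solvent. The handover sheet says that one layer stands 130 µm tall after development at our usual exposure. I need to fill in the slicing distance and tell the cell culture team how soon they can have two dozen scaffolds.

Most people would enter about 107 µm, since four layers then give 3 × 107 + 130, or roughly 450 µm, with overlap to spare. But that sum describes the wall before the solvent reaches it. The overlap may contain only weakly crosslinked fringes, leaving walls that shrivel or float off. That explanation is unproven, but I should be prepared for a working distance about five times smaller, somewhere in the twenties of micrometres.

To find our actual value, I'll write 100 × 100 × 450 µm blocks sliced at 5, 10, 15, 20, 30, 40, 60 and 100 µm. I'll repeat the series at a few powers and speeds that single layers tolerate, keeping the scaffold's hatch and glass treatment. After the normal wash, fluorescence side views will show which blocks remain upright and what fraction of 450 µm they reach.

The coarsest slicing that repeatedly preserves shape and height wins, as going finer risks overgrowth. Turning up the laser on a failed setting may add height without making it sound. I'll shorten the run with faster scanning, compare one scaffold before and after washing, and only then promise a date.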